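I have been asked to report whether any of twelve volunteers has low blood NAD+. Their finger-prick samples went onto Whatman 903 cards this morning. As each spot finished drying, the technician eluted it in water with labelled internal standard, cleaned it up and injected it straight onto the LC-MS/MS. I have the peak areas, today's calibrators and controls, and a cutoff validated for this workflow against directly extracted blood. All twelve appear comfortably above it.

Is there any reason to distrust a reassuring number here? There would be if the water eluates had been stored. Enzymes probably survive drying on untreated paper and go on to make NAD+ from related metabolites once they are back in solution. Over weeks, even at −20 °C, the reading can roughly double, which is enough to conceal a deficiency.

These eluates, however, were injected as soon as they were prepared, so there was no storage period in which that rise could develop. The cards did not sit around losing NAD+ for days either, and our cutoff was validated with the same handling. The ordinary interpretation holds.

I will divide each NAD+ peak area by its internal standard area, convert the ratio to a blood concentration using today's calibration curve, and confirm that the controls pass. Then I will compare each value with the cutoff. If all twelve remain above it, I will report that none of the volunteers has low NAD+. Nobody needs to give another sample.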